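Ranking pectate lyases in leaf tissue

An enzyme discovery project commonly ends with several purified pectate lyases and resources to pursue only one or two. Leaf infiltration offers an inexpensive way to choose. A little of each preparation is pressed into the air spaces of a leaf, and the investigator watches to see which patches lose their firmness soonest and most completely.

The solution carrying an enzyme can determine whether any maceration appears. Some pectate lyases work best near pH 4 and others near 9, so uniform conditions confuse ability with suitability to the buffer. Transient expression is no remedy, because the leaf then dictates the pH.

Three operations make the comparison informative. First, obtain each candidate's activity profile over roughly pH 3.8 to 10, monitoring absorbance at 235 nm in 0.2% polygalacturonate with 0.1 mM calcium chloride. Second, transfer each by dialysis into its optimal buffer, omitting phosphate, and verify that it remains active. Third, infiltrate it beside that same final dialysate, which reveals injury from buffer alone.

Hold calcium and protein constant, starting at 0.3 to 0.5 mg/mL, and include an inactivated control. Follow softening from five hours up to seven days. The resulting order describes each enzyme under favorable conditions, so a process with a set pH needs a further comparison there.

Because direct evidence remains scarce, gauge the effect by testing both individual and common buffers. Where profiles prove alike, one buffer suffices.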